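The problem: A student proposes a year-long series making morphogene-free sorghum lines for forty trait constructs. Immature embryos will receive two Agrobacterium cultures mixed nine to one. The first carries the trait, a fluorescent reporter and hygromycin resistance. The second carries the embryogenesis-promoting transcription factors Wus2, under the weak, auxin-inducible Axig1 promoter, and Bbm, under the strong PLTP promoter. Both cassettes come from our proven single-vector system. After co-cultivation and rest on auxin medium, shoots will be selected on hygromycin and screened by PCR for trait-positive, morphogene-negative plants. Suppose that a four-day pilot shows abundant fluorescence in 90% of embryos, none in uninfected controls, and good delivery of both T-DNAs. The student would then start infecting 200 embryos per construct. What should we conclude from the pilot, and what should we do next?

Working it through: The pilot tells us that Agrobacterium reaches these embryos and that their cells express what it delivers. At four days, though, most of that fluorescence is probably transient. What we need is a cell that integrates the trait, lacks the morphogenes and still makes an embryo, so let's ask what would drive that cell.

Could the nine-to-one mixture simply deliver too little helper? Both T-DNAs arrive well, so that isn't my main worry. Autofluorescence is answered by the dark controls. Could hygromycin let escapes through? It could, but PCR would expose them, and they wouldn't undermine the whole scheme.

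The borrowed cassettes bother me more. In the single-vector system, the cell that regenerates makes its own Wus2 and Bbm. Here we largely rely on a neighbour supplying the stimulus. I know from the biology of these proteins, rather than from your pilot, that Wus2 can move between cells, whereas Bbm is thought to act mainly where it is made. So our strong promoter drives the factor that stays put, and our weak one drives the factor that has to travel. Auxin in the resting medium will induce Axig1, but enough Wus2 for the producing cell may be far too little next door.

Might transient helper expression in trait-bearing cells rescue us? It could yield some clean plants. However, cells that keep the helper should have the advantage, and hygromycin does nothing to remove them if they also carry the trait. We could get healthy shoots for months and then discard most at PCR. I think that is a substantial risk, although I can't predict the yield, and nothing measured at four days tests it.

So I would conclude only that delivery works, and hold the forty constructs. Let's build a helper with Wus2 under a strong promoter such as PLTP, and compare it with the present helper using one trait construct and split embryo batches. We take both through to rooted plants, count independent trait-positive, morphogene-negative events per hundred embryos, and start the series only when one gives a workable yield.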